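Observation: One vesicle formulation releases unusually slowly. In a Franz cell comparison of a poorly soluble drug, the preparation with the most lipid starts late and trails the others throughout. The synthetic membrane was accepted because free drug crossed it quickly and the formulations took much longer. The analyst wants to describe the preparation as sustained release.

Explanation: A membrane that detains vesicles would pass that acceptance test too, while creating the apparent sustained release.

Check: Repeat the whole series, above all the richest preparation, on this membrane and other materials of matching pore size, even if free drug crosses them equally fast. Compare rates (slopes of cumulative release against √time), lags (squared horizontal intercepts) and drug extracted from each used membrane.

Remedy: If the ranking depends on the material, withhold the claim. Replace any membrane that slows, delays and retains more with one showing short lags and low retention across the series.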